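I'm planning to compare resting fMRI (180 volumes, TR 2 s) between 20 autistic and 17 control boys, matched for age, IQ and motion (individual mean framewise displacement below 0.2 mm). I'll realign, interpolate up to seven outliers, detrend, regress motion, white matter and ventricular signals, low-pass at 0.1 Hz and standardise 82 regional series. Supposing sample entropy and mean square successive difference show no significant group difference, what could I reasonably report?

Sample entropy measures how unpredictable a series is, while mean square successive difference measures how much it changes between volumes. After standardisation, the latter is essentially twice the quantity one minus the lag-one autocorrelation, so both describe temporal structure rather than raw amplitude.

Head movement can affect either measure, but to produce your null result it would have to cancel a real group difference or add enough scatter to bury it. Your groups are matched for motion, everyone moves little, and interpolation, regression and filtering reduce what remains. Residual motion should therefore be modest and shared, and is unlikely to change the comparison.

You could reasonably report that you detected no difference between autistic and control boys in either measure across these 82 regions during six minutes of rest. Give the group means, effect sizes and confidence intervals, along with your correction for multiple comparisons. With 20 and 17 participants, you have roughly 80% power for a difference of 0.95 standard deviations in one uncorrected test, so smaller differences remain possible.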